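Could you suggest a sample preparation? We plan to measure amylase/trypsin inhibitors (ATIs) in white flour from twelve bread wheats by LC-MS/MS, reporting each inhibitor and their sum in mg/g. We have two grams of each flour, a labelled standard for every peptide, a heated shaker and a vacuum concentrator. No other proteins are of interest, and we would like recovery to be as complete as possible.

Ion suppression is the usual fear with flour, but your labelled peptides compensate for it. I would think harder about describing the whole flour from the portion that reaches the vial. Whenever a preparation leaves material behind, components that behave differently are lost unequally, so the total drops and the proportions change. In mouse brain extracts, the model richest in soluble amyloid aggregates after a moderate spin can be poorest after a hard one, probably because its plaque fragments now go out with the pellet.

Your discards are the flour residue and any liquid poured off a precipitate. ATIs are only a few percent of flour protein, so you could lose many without denting the overall yield, and then call a cultivar low in ATI by mistake.

Which method loses less has to be learned by measurement. Hot propanol/Tris/DTT with acetone precipitation recovers nearly all bulk protein, yet can give less ATI than mild ammonium bicarbonate, particularly less 0.19, 0.53 and the amylase/subtilisin inhibitor WASI. Poorer dissolution is plausible but unproven.

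Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool the supernatants and vacuum-dry them for digestion. Laboratories differ on this ranking, so first put a few flours through both workflows in replicate and compare each inhibitor.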